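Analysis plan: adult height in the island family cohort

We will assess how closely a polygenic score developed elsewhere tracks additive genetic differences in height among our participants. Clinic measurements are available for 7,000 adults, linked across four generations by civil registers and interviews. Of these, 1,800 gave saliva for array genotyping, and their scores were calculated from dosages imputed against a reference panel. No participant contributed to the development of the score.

We will estimate the score's residual variance, and its residual covariance with height, in a bivariate pedigree REML model adjusting height for age and sex. Although an allele sum is fully heritable in theory, imputation errors and misreported parentage create variation outside the pedigree. Fixing that variance at zero should dilute the genetic correlation, while omitting a positive residual covariance should exaggerate it.

Accuracy will be the genetic covariance divided by the product of the genetic standard deviations, reported with score heritability and standard errors. Because these biases are theoretical expectations, we will also present the constrained fit for comparison.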